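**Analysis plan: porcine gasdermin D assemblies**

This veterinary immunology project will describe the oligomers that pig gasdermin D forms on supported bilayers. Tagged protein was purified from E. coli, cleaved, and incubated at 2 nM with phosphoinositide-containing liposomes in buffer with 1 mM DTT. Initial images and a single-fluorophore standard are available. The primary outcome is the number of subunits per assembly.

The conventional first step would be fitting spot brightness, but that overlooks protein that never stayed bound. DTT can suppress membrane association of nanomolar mouse gasdermin D. Evidence across laboratories is mixed and may not extend to pigs, so we will first compare spots per area with and without DTT, using buffer-exchanged protein and caspase. If DTT lowers density, sizes will come only from reductant-free samples. Because bacterial expression permits S-acylation, we will also assay hydroxylamine-dependent thiol capture after N-ethylmaleimide blocking before deciding that the cysteines need protection.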